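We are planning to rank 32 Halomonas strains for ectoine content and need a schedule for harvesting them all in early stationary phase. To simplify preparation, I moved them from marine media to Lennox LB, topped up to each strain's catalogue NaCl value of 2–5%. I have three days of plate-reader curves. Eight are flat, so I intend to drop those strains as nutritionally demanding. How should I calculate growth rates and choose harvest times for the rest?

A schedule built from these curves would probably discard several perfectly usable candidates. Catalogue salt values belong to the catalogue medium, and the requirement in LB is frequently higher. Expect something like three in four of these failures to disappear at 8% NaCl with nothing else added. Settle that first.

1. Make 8% your starting medium. Each litre needs 10 g tryptone, 5 g yeast extract and 80 g total NaCl, which means adding 75 g to Lennox LB.
2. Make the 2% fallback by adding 15 g instead. Run all 32 strains in both, since 16S similarity is a poor guide to performance.
3. Assign each strain to 28 °C or 37 °C, whichever lies closer to its recommendation.
4. Preculture in the test media, with the original medium confirming viability. Give frozen stocks 14 days.
5. Inoculate replicate wells at OD600 0.05, with separate blanks for every medium and salt level. Read until the plateau, usually two to six days.
6. Fit ln(OD600) against time, using blank-corrected values over at least two hours of exponential growth. The slope is the growth rate.
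7. Weigh rate and maximum OD600 together. Where both salt levels work, rates tend to be similar, with somewhat denser cultures at 8%.
8. Verify each rescue by subculture in the same broth, and record base and NaCl together. Strains failing at catalogue, 2% and 8% salt stay in their original medium. Call them nutrient-dependent only if a supplement restores growth.

Now take harvest times from the new plateaus. Check them in your actual culture vessels, because this guidance comes mostly from microplates, and growth in LB may be slower or thinner than in marine media. Salinity itself affects ectoine accumulation, so rank strains at a shared concentration and report the others separately.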